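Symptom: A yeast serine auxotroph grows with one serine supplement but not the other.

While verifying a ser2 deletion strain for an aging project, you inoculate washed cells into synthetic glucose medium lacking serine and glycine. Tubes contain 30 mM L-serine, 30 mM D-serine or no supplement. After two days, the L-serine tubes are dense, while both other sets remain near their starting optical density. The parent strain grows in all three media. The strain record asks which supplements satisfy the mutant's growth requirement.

Likely cause: Nothing is wrong. D-serine cannot replace L-serine as a nutrient, even at this concentration.

D-serine does become a questionable negative control when the measurement is survival in stationary phase. At roughly 10 to 30 mM it can extend lifespan in spent synthetic complete medium, although less than L-serine does, so an aging experiment cannot assume that it equals no treatment. Here the measurement is growth in dropout medium, and the question is purely nutritional. The assay answers that directly, and you can read it in the normal way.

Action:

1. Subtract the reading of sterile medium from every optical density. Dilute dense samples into the linear range of the instrument and multiply back by the dilution factor.

2. Calculate the increase over the starting density for each tube, then average the replicates for each strain and medium.

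3. Look at the unsupplemented mutant. Its failure to grow confirms the requirement and shows that washing removed enough of the previous medium. A slight initial rise can come from internal stores.

4. Look at the mutant with L-serine. Dense growth shows that the inoculum was alive and that this supplement meets the requirement.

5. Look at the parent. Its growth in all three media shows that the base medium is sound and that this amount of D-serine does not itself prevent growth of that strain.

6. Compare the mutant in D-serine with the unsupplemented mutant. Since neither grew, score D-serine as giving no rescue.

7. Enter "Growth restored by L-serine but not by D-serine at 30 mM" in the record, along with the medium, temperature and incubation time.

The strain has passed its phenotype check. There is no need to replace the D-serine stock or add a dose series. Freeze the strain as usual and supply L-serine when growing it in defined medium.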